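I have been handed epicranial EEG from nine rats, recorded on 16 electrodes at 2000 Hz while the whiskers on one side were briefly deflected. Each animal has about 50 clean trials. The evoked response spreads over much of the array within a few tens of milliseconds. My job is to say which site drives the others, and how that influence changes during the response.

Most people would first fit one General Linear Kalman Filter to all trials, with adaptation constants around 0.02. At 2000 Hz, that combination of fast adaptation and many lags can overfit and miss the driver while matching the signals beautifully. I will instead filter each trial separately with both constants at 0.02, compute squared partial directed coherence, and average it across trials. This suppresses spurious connections, although peaks will come somewhat late. The site with the largest summed outflow is my candidate. Joint fitting would need downsampling or much smaller constants.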